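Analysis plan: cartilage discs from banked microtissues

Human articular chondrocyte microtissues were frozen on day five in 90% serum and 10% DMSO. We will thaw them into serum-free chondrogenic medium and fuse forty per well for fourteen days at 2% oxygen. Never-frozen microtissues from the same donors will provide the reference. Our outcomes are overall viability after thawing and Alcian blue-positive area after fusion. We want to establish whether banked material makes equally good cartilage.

The planned thaw removes protein and DMSO simultaneously. This can kill surface cells, presumably through oncotic shock, leaving persistent glycosaminoglycan-poor seams despite good overall viability. We will therefore wash each 1 mL vial's contents in 10 mL of warm, DMSO-free 90% serum, soak for five minutes each in 50% and 10% serum, and then wash into serum-free medium. Because the evidence is preliminary, a pilot will compare this with direct dilution and never-frozen controls. We will locate dead cells by confocal imaging and score the fusion interfaces alongside total stained area.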